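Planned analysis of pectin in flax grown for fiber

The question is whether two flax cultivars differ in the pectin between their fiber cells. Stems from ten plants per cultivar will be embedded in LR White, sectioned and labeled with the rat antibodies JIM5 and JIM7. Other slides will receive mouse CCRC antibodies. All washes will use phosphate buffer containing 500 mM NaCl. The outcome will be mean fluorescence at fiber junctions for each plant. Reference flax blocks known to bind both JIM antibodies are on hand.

The cultivar comparison will wait for a buffer check. In Arabidopsis LR White sections, washing in 500 mM NaCl makes JIM and LM antibody binding less consistent. Whether flax behaves likewise is an open question, but if it does, erratic labeling could create or hide a cultivar difference. Good CCRC images would not exclude this.

1. For each JIM antibody, we will label adjacent reference sections on about three slides at 500 mM NaCl and three at 100 mM.
2. The low-salt candidate will be 10 mM potassium phosphate, pH 7.2, with 5.84 g/L NaCl, serving as wash and anti-rat secondary diluent.
3. Lots, dilutions, incubation times and exposure will be fixed. No-primary controls in both buffers will reveal any added background.
4. We will repeat everything on a second day, because an occasional failure can escape one run.

Poor labeling in both buffers will send us back to the antibodies and tissue preparation. Reliable labeling in both will leave the protocol unchanged. If specific signal is higher or less variable at 100 mM, we will adopt that buffer for that antibody in both cultivars.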